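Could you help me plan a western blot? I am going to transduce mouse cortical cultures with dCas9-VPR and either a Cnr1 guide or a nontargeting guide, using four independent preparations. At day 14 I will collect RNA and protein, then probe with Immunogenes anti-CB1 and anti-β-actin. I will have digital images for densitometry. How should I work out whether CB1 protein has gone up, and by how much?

Plan to measure two bands separately. After activation, this antibody's faint band near 45 kDa rises about two- to fivefold, while its dominant band near 33 kDa shows no clear change. Reading the strong band alone would make a working experiment look like a failure, and adding the two would dilute the response. Results differ between labs, so check the pattern in your cultures as you go.

First confirm that Cnr1 mRNA has risen. Then blot twofold dilutions of control and activated lysates to find where each band's signal is proportional to the load, since saturation can make a strong band look constant.

Within those ranges, divide each band by its lane's β-actin, and then by the control mean for that same band. Report both fold changes by apparent mass, trying 45 kDa first as your primary readout.

If only that band rises, confirm the increase with the Cayman anti-CB1 antibody or a functional assay. If neither rises, try another antibody before concluding that CB1 is unchanged.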